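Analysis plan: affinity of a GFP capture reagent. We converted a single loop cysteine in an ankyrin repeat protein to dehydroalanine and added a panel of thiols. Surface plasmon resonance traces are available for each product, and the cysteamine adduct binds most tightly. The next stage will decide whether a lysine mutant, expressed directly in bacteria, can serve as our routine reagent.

We will assume that lysine loses the affinity gain. The adduct is a D/L mixture whose loop may also have rearranged, so an encoded L residue of similar size and charge need not bind alike. Parent, adduct, lysine mutant and lysine mutant taken through both reactions will run over one chip at matched concentrations. The last sample tests for an effect of treatment alone. Evidence on how often transfer fails is sparse, so this comparison will decide. Chemical production continues unless the untreated mutant matches the adduct's affinity and kinetics.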